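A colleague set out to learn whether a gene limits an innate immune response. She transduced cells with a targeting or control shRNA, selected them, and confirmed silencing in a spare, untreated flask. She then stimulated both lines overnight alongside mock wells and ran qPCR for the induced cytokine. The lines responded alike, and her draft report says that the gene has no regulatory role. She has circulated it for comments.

**Review:** The spare flask shows that the hairpin works at rest, but the conclusion depends on its working in the stimulated wells. A stimulus such as transfected DNA can return a silenced mRNA to near normal within a day. This may happen with no induction in the control line, so the stimulated knockdown cells must be examined directly.

She should amplify the target from the same four sets of RNA used for the cytokine. Taking ΔCq as target minus reference, she can compute residual expression, 2^−(ΔCq_knockdown − ΔCq_control), with and without stimulus. She should test the shRNA-by-stimulus interaction on ΔCq for each gene and plot everything relative to mock controls to see which line shifted.

If residual expression rises toward 1, the report should say "inconclusive," and she should repeat the experiment with a knockout or acute inhibitor. Another hairpin might share the same weakness. If both mRNA and protein stay low throughout, this objection falls away.

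Support for rebound is still limited, and finding it would not by itself prove feedback or a hidden phenotype.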